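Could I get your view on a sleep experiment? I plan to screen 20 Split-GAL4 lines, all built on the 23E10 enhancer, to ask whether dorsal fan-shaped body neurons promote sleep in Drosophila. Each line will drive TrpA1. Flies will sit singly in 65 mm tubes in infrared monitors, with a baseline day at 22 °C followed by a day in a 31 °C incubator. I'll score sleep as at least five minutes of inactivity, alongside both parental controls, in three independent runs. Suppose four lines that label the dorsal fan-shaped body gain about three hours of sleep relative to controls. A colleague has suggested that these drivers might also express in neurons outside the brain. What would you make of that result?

Your parental controls account for what 31 °C does to sleep, but TrpA1 will activate every labelled cell, wherever it sits. Your colleague's concern has particular force because 23E10 also expresses in the ventral nerve cord, including ascending neurons that can promote sleep. Splitting the driver removes these only when the second enhancer excludes them, so all four hits could share the same contaminant.

Cell numbers offer little protection. Roughly 20 to 30 fan-shaped body neurons would outnumber a cord pair at least tenfold, but a pair driven all day could plausibly supply your three hours, which is only about eight extra minutes per hour. If many of the 16 negative lines label the fan-shaped body equally well, that further implicates other cells. Impaired walking could also score as sleep, although waking activity and a prompt response to tapping would check this.

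I would conclude that the four lines contain neurons that promote inactivity, with shared cord neurons a likely source, and would not yet credit the fan-shaped body. Image brains and cords from both hits and negatives, and see which cells track the phenotype. Then retest with cord expression removed by a repressor compatible with your split system, since ordinary GAL80 does not block p65 or VP16 activation domains.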